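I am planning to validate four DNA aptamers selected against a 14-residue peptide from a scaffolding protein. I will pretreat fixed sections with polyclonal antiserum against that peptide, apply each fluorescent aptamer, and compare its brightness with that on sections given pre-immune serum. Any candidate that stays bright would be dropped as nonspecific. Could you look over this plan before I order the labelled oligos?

Change the rejection rule. Even on such a short peptide, polyclonal antibodies can cover one aptamer's site and leave another's open. A real binder is known to escape blocking with a PTEN peptide, rabbit antiserum and fixed mouse cerebellum, which is reason to check your system.

For each candidate that stays bright, do the following.

1. Load protein A beads with your antiserum or pre-immune serum, and wash.
2. Incubate half of each batch with 3 µM peptide for an hour and half without, then wash three times.
3. Add 1 µM aptamer for an hour, and wash three times.
4. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by real-time PCR against standards.
5. Divide copies recovered with peptide by copies recovered without.

Enrichment confined to immune beads shows that aptamer and antibody can occupy the peptide together. Then test whether excess recombinant protein reduces staining and whether the aptamer pulls down the endogenous protein, using an unrelated aptamer as the control. Neither test excludes additional targets, so add knockout sections if available. Keep the bright candidates and let these tests decide.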